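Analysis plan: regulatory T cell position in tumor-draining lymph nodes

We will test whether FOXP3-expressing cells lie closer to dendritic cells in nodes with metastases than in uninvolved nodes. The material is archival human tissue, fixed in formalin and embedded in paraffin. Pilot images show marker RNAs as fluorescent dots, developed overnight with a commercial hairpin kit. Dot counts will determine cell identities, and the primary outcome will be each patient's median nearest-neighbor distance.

Falsely labeled dendritic cells would shorten these distances, so we will settle HCR hairpin concentration before measuring any. The customary 60 nM can generate nonspecific dots overnight, whereas shorter amplification weakens real ones against autofluorescence. We will therefore provisionally use 6 nM of each hairpin for 12 to 16 hours.

Because the reported benefit is unquantified and comes from a single laboratory, adjacent sections will receive 6, 20 or 60 nM, each alongside a no-probe control to measure false calls. The whole cohort will be stained at the lowest concentration that maintains detection of known positives.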